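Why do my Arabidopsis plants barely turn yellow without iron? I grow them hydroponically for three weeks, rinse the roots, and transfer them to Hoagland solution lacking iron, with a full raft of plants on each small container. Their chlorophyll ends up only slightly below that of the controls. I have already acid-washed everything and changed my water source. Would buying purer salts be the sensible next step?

**Best answer:** The full raft on a small container is what stands out. All those roots share a small stock of manganese and zinc, and these metals appear to be responsible for some of the yellowing. Iron starvation turns on IRT1, which also carries both metals, and NRAMP1, which carries manganese. Crowded plants accumulate less and remain greener, which purer salts would not fix.

Try this first.

1. Work out the supply of each metal per plant by multiplying concentration by solution volume and dividing by the number of plants.
2. Cut back to one plant in 400 ml for the strongest response, adding containers to get your replicates. One in 100 ml is a workable compromise.
3. Leave out iron alone. Use normal Hoagland manganese and zinc, because diluting the two together relieves chlorosis.
4. Provide enough sulphate, since sulphur starvation can dampen the uptake response and the symptoms.
5. Change all solutions on the same days. The effect of renewal is untested, but leaving old solution in place to exhaust iron could exhaust the other metals as well.
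6. Pilot several densities, choose one by measured chlorophyll, and use it for every genotype and treatment, including iron-fed controls.

To measure the response, punch discs from young leaves that formed after transfer and extract them in pure acetone in the dark. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at the stated wavelength in nanometres. Multiply by the extract volume in ml and divide by the total disc area.

If the plants are still green, measure leaf manganese, zinc and iron before pursuing contamination. A greener leaf does not necessarily hold more iron. The evidence for all this is narrow, and crowding may act in other ways too, so let your pilot tell you how much you gain.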